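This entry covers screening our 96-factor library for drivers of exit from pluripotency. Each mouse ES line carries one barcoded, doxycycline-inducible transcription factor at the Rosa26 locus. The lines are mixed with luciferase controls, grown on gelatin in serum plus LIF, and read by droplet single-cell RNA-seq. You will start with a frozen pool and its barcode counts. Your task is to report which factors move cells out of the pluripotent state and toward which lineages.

1. **Take the main harvest about 24 hours after adding doxycycline.** If you can afford only one, take this one. Allowing several days seems sensible in LIF, but potent factors act within 12–24 hours. Their cells then slow down and die more often as undifferentiated neighbors multiply, so delay selectively removes strong hits.

2. **Confirm the timing beforehand.** Induce a few known strong and weak factors in separate wells. Record markers, counts and death at 12, 24, 48 and 72 hours, and use the earliest clear response. This matters because the timing rests on limited evidence from one cell background. A net growth deficit Δr reduces representation over time t roughly as exp(−Δr × t), so one doubling lost daily leaves an eighth by day 3.

3. **Put any second harvest near 72 hours.** It adds slower factors and never cancels an early hit. Depleting SSEA-1-positive cells may enrich responders, but this is untested, so retain unsorted controls.

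4. **Score every cell.** Drop the 96 factors' own genes so that induction itself does not count as a response. Compute about 50 principal components and each cell's distance d from the control centroid. Calculate (d − mean)/SD, using the mean and SD of the control distances.

5. **Call hits against controls.** Use a Mann–Whitney test at adjusted P < 0.01. Repeat on pluripotency and lineage gene sets. Inspect which genes rise or fall, because distance has no direction.

6. **List cell counts with the scores.** A library can look almost complete while its best factors have too few cells to test. Retest shrinking lines alone, since a lost hit need not mean that cells reverted.

7. **Assess commitment separately.** Early profiles show incipient programs, which may not persist. Withdraw doxycycline and profile on day 7. Three days of induction is a reasonable starting point for potent factors, and even one may leave lasting changes.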